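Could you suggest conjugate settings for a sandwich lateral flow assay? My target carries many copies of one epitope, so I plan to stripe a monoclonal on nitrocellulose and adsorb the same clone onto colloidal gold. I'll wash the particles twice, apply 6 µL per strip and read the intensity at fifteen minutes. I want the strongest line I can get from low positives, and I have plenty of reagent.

Being generous can cost you signal. In lumpy skin disease virus strips built on one clone, extra gold or extra antibody per particle weakens the line, even after washing. Some other labs' assays improve with more conjugate, so establish your own direction. Coat at 0.5, 1, 1.5 and 2 times the lowest salt-stable loading, and run each at optical densities from 0.5 to 8, always using 6 µL, with blanks and low positives. If a pair against distinct epitopes gives clean blanks, use it and titrate likewise. Otherwise, keep your strongest background-free combination.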